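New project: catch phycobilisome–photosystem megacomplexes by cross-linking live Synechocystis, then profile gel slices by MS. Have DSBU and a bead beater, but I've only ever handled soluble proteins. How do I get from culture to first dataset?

Start with a DSBU titration. Wash mid-log cells into HEPES, pH 7.5, concentrate tenfold, and try 0, 0.5, 1 and 2 mM fresh DSBU for 30 minutes under growth light. Quench with 50 mM Tris.

Bead-beat cold in short bursts, clear at 3,000 g, and pellet membranes at 40,000 g for 30 minutes. Cross-linked thylakoids can resist DDM and especially digitonin, so you may need SDS, with the links holding assemblies together. This is uncertain for Synechocystis, so at 0.5 mg chlorophyll per mL compare 1% SDS (20 minutes, room temperature) with 1% DDM (30 minutes, on ice). Spin and run separate large-pore gels without Coomassie: clear native for DDM, and with 0.1% SDS in the cathode buffer for SDS.

Choose the detergent and lowest dose giving new large bands containing phycocyanin and photosystem subunits, checking by blot or MS because SDS strips chlorophyll. If none appear, try cross-linking lysate in 0.75 M phosphate, which stabilises phycobilisomes.

Cut treated and control lanes into 24 slices each, digest with trypsin, and look for ApcE migrating with photosystem subunits. Identifying linked peptides usually needs enrichment.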